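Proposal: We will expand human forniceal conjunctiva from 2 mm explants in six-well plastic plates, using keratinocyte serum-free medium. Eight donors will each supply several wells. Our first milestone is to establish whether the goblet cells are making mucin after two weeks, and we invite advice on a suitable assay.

Review: Your milestone concerns a rate, whereas the handiest assays report contents, which depend on both gain and loss. Mice with sluggish macrophages can accumulate normal numbers in the inflamed abdomen, possibly because entry and exit both slow. Likewise, a goblet cell that stops filling and empties slowly could earn a false pass.

Such outgrowths do stain for MUC5AC and release mucin after the transcript has disappeared, perhaps by drawing on reserves. Please bank fresh epithelium from every donor, then sample explant-free outgrowths on days 7 and 14. Measure MUC5AC mRNA, the blot smear from about 500 kDa upward, and mucin in both lysate and medium, normalised to cell protein. Require all four to hold up between harvests, report them against the fresh cells, and fail any stained culture that lacks transcript.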